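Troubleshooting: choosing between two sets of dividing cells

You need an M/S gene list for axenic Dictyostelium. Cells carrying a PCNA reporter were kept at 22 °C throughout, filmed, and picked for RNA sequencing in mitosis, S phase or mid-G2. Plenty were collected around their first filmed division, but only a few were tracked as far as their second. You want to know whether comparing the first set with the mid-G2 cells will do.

Yes, use the first set. A first division misleads when it follows cold-shock release, because it poorly reproduces the normal M/S program and samples timed around it catch growth transcripts. That case calls for comparing 5–7 hours with 3 hours.

Your cells stayed at 22 °C, and each was staged directly. Their first filmed division is an ordinary one, so waiting for another offers no advantage. Run the usual differential expression test of mitotic and S-phase cells against mid-G2 cells, and keep the genes that are significantly higher.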